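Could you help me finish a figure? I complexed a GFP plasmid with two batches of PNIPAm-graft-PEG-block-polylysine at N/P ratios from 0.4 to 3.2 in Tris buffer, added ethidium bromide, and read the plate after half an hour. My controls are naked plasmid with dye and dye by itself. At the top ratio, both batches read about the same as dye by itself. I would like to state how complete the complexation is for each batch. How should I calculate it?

Run one more plate before putting a percentage in the figure. Your polymers may darken ethidium by about a quarter without any plasmid, so those top wells could be sitting well above their true background and hiding accessible DNA. That estimate is preliminary, so measure it for each batch.

1. Pair every batch and ratio with a plasmid-free well containing the same amount of polymer, dye and Tris, held for the same half hour at the same temperature.
2. Read those wells (P) together with fresh complexes (S), naked plasmid with dye (D) and dye by itself (B).
3. Check the quenching with 1 − P/B. If it is zero within error across the series, your original blank was sufficient.
4. Plot 100 × (S − P)/(D − B) against N/P and see whether it flattens.

Title the axis "relative dye accessibility," and treat the values as estimates, because polymer on DNA may not quench as free polymer does. Support the binding claim with gel retardation, and use light scattering if you also want to describe compactness.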